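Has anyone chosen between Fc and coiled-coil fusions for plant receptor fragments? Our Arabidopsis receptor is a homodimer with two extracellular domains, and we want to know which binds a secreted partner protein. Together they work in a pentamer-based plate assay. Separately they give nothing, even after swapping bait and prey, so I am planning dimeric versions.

The usual workflow sends only plate hits to surface plasmon resonance, so a falsely negative domain never gets a second chance. Measure both of yours that way before making either fusion. Immobilise the biotinylated domains, intact ectodomain and tag reference at matched molar levels. Titrate monomeric partner, gel-filtered just beforehand, across a hundredfold range centred on the intact KD. A plate-negative domain may bind specifically and saturably at about intact affinity, which identifies the main site without proving dimerisation dispensable. Evidence for this is limited, but checking needs no new receptor constructs.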